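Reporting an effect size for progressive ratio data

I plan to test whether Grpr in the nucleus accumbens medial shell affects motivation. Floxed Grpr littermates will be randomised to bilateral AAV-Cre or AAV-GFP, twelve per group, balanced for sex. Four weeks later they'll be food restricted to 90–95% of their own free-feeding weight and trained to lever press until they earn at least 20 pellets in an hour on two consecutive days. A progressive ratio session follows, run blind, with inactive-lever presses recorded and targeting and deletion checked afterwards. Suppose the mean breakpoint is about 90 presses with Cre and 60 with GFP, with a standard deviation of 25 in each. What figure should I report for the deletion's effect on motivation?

The raw difference is 30 presses, so I first want to know whether anything besides the deletion could produce it. Unequal hunger comes to mind, since deprivation raises breakpoints. But each mouse is restricted to 90–95% of its own free-feeding weight, four weeks after surgery. To explain a 50% rise, I would expect to need a substantial, systematic difference in deprivation, whereas group means held in that band will probably differ by only a percentage point or two. The daily weights can confirm this, and I wouldn't discount the effect for it.

Next I wonder whether the Cre mice might simply be more active or better trained. Both groups must meet the same acquisition criterion, and the inactive lever should reveal indiscriminate pressing. Reaching a higher breakpoint also means completing additional, increasingly costly ratios on the correct lever, which a little extra restlessness is unlikely to achieve. Nothing given points to that explanation.

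For the arithmetic, the pooled standard deviation is 25, so Cohen's d is 30 divided by 25, or 1.2. The small-sample correction gives a Hedges' g of about 1.16. With twelve mice per group, the standard error of the difference is about 10.2 presses, and on 22 degrees of freedom the 95% margin is about 21 presses.

I would report that the deletion increased mean breakpoint by 30 presses, from 60 to 90 (95% confidence interval about 9 to 51), with Cohen's d of 1.2, or Hedges' g of 1.16 (interval roughly 0.3 to 2.0). That supports increased motivation to work for food. I would state the ratio schedule alongside it and describe the 50% as an increase in breakpoint, since that is the scale on which it was measured.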